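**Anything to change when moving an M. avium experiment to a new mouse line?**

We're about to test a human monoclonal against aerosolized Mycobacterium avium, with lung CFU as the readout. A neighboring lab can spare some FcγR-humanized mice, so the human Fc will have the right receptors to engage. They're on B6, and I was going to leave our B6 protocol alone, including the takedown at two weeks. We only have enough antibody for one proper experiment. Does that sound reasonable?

I wouldn't keep that takedown date unchecked. With aerosolized M. tuberculosis Erdman, untreated humanized mice come in under wild-type B6 for lung CFU at two weeks, then catch up by four. Lower controls can leave less space for an antibody effect, which matters when you get one attempt.

Whether M. avium does the same is an open question, so begin with the schedule that works for Erdman and run a check that uses no antibody.

1. Draft the main experiment around a lung harvest at about day 21, with 50 μg of antibody given intraperitoneally one day before the aerosol and again ten days after it. With about 18 CFU of Erdman, that lets a protective IgG1 such as P1AM25 show around a tenfold reduction. That inoculum and effect size are specific to Erdman, so keep a challenge dose appropriate to your organism.
2. Beforehand, take seven or eight untreated humanized mice and an equal number of matched B6 mice. Co-house them if you can, since microbiota differences are one possible explanation for the gap.
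3. Put them all through the same aerosol run at your planned dose, and plate their lungs on day 14.
4. Look at the level and scatter of the humanized counts. If you hope for a fivefold reduction, divide them by five. Would those values sit comfortably above your detection limit and stand apart from the untreated ones? If so, you have grounds to keep two weeks.
5. In the main experiment, compare treated humanized mice with humanized mice given an isotype control. Using spare B6 mice as controls could make a strain difference look like protection.

If anyone objects that the extra week invites anti-human antibodies, titers take four to five weeks to roughly double even with weekly 200 μg doses of polyclonal human IgG. Go with day 21 unless your pilot clearly supports the earlier date.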